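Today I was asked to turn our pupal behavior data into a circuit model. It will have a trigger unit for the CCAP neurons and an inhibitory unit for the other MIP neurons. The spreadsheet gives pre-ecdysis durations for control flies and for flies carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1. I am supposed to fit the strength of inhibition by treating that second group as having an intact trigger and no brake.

The pairing of CCAP-Gal80 with MIP-Gal4 catches my eye, because it leaves Gal4 partly active in the trigger neurons of abdominal neuromeres 1–4. A weakened trigger could make me underestimate inhibition, although that bias is unmeasured. Those neurons co-express bursicon, and Burs-Gal80 or Pburs-Gal80 suppresses this driver there more completely. I will request timings with one of those, plus UAS-mCD8-GFP staining at pupal ecdysis to confirm that the CCAP-positive trigger cells lack GFP. I will fit to those data, counting the bursicon-negative CCAP/MIP cells of neuromeres 8–9 as silenced.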